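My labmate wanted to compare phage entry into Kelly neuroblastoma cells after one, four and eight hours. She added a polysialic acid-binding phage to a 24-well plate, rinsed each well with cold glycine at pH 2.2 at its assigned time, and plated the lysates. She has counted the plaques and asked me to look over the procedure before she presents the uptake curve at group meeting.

These counts cannot yet be called uptake. Acid can leave this phage on the membrane while damaging the cells, and each infectious leftover counts just like an internal particle. Switching to protease would give only partial inactivation. She should repeat the experiment using soluble receptor to occupy the phage's binding sites, so that it rinses away.

1. At each time point, wash the wells twice with culture medium.
2. Add medium containing 1 mg/mL polysialic acid for five minutes at 37 °C in 5% CO₂. Perform three rounds, renewing the solution each time. This is the essential change.
3. Rinse five times with PBS, and fix any microscopy wells in 4% paraformaldehyde.
4. Detach the rest briefly with trypsin, spin in tubes at 400 × g for four minutes, and wash twice with PBS.
5. Take up the pellet in 0.5 mL of 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0. Vortex for ten seconds, leave for an hour at room temperature, and vortex for another ten.
6. Treat matched cells the same way every time, omitting lysis.
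7. Titer both, and subtract the unlysed count from the lysed count.

The subtraction is reliable only if the unlysed count is a small fraction of the lysed one. Otherwise she should increase the competitor or the rounds. Because the evidence comes from one phage and one cell line, she should also confirm that cells loaded at 4 °C strip to background, and that fluorescent phage vanishes from the surface while remaining in vesicles. Her phage must survive an hour in the lysis buffer too.

Entry may continue during the fifteen warm minutes, which matters most for her earliest point. By eight hours, some phage may have been inactivated inside the cells, so that titer may understate cumulative entry.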